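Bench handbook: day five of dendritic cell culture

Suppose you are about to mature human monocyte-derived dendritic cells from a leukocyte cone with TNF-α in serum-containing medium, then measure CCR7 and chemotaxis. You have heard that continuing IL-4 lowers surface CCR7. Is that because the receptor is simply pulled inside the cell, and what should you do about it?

Surface CCR7 drops by half to two-thirds because the cells produce less CCR7 mRNA and protein. IL-4 might disrupt TNF-α signaling or curb the cells' own PGE₂, but withdrawing it works regardless.

1. Keep IL-4 through day five, because differentiation needs it.
2. Remove the spent medium, preferably with thorough RPMI washes, because as little as 1 ng/mL suppresses CCR7.
3. Culture for 48 hours in fresh RPMI with 10% fetal calf serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α. To preserve chemotaxis and T cell stimulation, add no IL-4.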